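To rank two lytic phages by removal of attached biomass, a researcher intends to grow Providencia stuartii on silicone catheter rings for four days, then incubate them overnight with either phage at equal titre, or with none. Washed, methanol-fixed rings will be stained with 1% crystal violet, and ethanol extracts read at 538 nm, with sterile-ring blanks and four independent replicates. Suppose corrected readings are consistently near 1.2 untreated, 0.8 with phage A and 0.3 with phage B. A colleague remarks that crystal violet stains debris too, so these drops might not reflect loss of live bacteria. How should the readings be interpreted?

Crystal violet binds live cells, dead cells and much of the matrix, so it measures the material remaining attached after washing. That matches the stated aim, which is to rank removal of attached biomass.

The colleague is right that debris stains, but the direction of that effect matters. Debris left on a ring adds signal, so it would conceal killing and could not itself produce a drop. Phage A could have killed more cells than its reading suggests while leaving their remains attached, and phage B could have detached cells that are still alive. Either would affect a ranking by killing, but neither changes which ring carries less material.

Dye retained by silicone, or compression of the readings at high absorbance, could also distort the comparison. The sterile-ring blanks account for the silicone, and readings of 0.3 to 1.2 are within the usual working range. Reversing the order would require an error of about 0.5 absorbance units specific to one phage, which is implausible with identical rings and handling.

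The readings therefore show that phage B reduces attached biomass more than phage A, by about 75% versus 33% relative to untreated rings under these conditions. Because untreated biofilm may grow overnight, those percentages can include prevented growth as well as removal. The ranking stands, and viable counts would be needed only for a separate claim about how many bacteria were killed.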